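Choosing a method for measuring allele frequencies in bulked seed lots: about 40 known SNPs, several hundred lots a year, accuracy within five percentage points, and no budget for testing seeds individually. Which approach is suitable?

I'd use multiplex amplicon sequencing on DNA from ground bulk seed, estimating frequencies from read counts. Forty SNPs fit in one PCR, several hundred barcoded lots fit on a small Illumina run or two, and a service provider can do it all.

Take about 500 to 1,000 seeds from across each lot, grind them to a fine, well mixed flour, and make two independent extractions. Aim for at least 1,000 reads per SNP in each. With 1,000 seeds, the 95% sampling margin is at worst about three points even for inbred material, whereas 100 seeds could miss by ten, and extra reads can't recover that.

Allele bias is the other main error. Before starting, test mixtures of known lines at about 0, 10, 25, 50, 75, 90 and 100%, then correct or replace biased assays. Keep primers off known variants, check they amplify a single locus, and include the same reference flour in every batch. Larger seeds can contribute more DNA, so make the validation mixtures from counted seeds.

MassARRAY is a reasonable alternative if you have ready access, but it needs replicates and calibration for each SNP, and struggles below about 10% frequency. Digital PCR is better for rare alleles or quick decisions on a few SNPs, though it gets expensive across 40.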